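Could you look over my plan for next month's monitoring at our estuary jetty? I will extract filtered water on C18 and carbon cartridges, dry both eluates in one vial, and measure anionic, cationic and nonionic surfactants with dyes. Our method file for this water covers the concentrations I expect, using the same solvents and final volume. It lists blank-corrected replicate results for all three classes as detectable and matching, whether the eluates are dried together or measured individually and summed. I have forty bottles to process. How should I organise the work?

Your single vial is fine. The concern with combining C18 and carbon eluates before drying is that, in some estuarine water, it lowers the dye readings for all three classes and can make cationics undetectable. With an untested water, I would have you dry each eluate separately, run all three assays on each and add the results.

Your method file settles that question for the jetty. The two routes agree after blank correction for every class you need, at the concentrations you expect. The readings are also detectable, so the agreement is more than a pair of nondetects. Separate vials would double your assays for no useful gain.

Extract the bottles and procedural blanks exactly as the file specifies. Combine each sample's eluates, dry them and redissolve the residue in your usual volume. Run the three assays, subtract the blanks and convert to concentrations in the original water. As always, report cationics as minimum values where anionics are present.

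Go ahead with one pooled extract for each of the forty bottles.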